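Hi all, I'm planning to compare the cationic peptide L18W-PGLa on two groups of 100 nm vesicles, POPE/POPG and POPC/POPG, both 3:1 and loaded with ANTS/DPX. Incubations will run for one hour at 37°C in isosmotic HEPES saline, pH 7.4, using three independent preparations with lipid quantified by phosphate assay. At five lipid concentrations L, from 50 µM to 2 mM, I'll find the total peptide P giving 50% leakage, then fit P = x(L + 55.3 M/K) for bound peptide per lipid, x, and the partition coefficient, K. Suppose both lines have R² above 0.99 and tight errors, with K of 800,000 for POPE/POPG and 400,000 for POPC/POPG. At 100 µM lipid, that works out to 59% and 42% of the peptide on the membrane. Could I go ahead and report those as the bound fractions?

Our arithmetic holds: 55.3 M/K is 69 or 138 µM, giving 59% and 42% at 100 µM lipid. The lipid range brackets both values, the phosphate assay secures L, and isosmotic buffer removes osmotic stress. But we measured leakage, so these are bound fractions only if 50% leakage requires the same x at every lipid concentration.

That is reasonable if each vesicle leaks independently. Could encounters between vesicles contribute? Assuming 100,000 lipids per vesicle, we have 0.5 to 20 nM vesicles. With a typical diffusion-limited constant near 10¹⁰ per molar per second, each meets roughly 20,000 others per hour at the bottom of our range and 700,000 at the top. Just one leaky contact per 100,000 would take us from a minor effect to a dominant one. We have left out charge repulsion, but a cationic peptide reduces that barrier and can bridge membranes. POPE, poorly hydrated and favouring negative curvature, is especially prone to aggregation and fusion, while POPC is more resistant. So we risk a bias that differs between our groups.

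Wouldn't a poor fit warn us? Let's invent a case where 55.3 M/K is really 35 µM, and the required x falls through relative values of 1, 0.90, 0.85, 0.80 and 0.75 at 50, 250, 500, 1,000 and 2,000 µM lipid. An unweighted line has R² near 0.999, yet its intercept divided by its slope is 98 µM. We would report about 50% bound when the truth was 74%, an error larger than the difference between our groups. Three preparations could reproduce that bias very tightly.

We should also remember that electrostatics makes K depend on loading, so even a valid result applies near the peptide dose giving 50% leakage.

We can be confident, then, that the fits alone don't justify reporting bound fractions, although we haven't shown that fusion occurs. Let's call them apparent values from leakage, particularly for POPE/POPG, until we measure binding directly at 100 µM lipid and that dose. We can separate the vesicles by ultrafiltration and quantify free peptide through its tryptophan, using a lipid-free sample to correct for filter losses.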